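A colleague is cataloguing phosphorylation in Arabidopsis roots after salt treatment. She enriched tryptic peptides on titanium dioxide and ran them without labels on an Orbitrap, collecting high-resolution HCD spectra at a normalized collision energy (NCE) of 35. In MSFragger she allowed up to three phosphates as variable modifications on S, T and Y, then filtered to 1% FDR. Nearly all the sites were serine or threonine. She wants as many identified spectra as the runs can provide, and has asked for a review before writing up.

Most people seeking more matches would first keep her variable modifications and add labile mass offsets, so that both retained and lost phosphates are covered. At this energy she will do better by removing variable phosphate altogether and using only the offsets.

At NCE 35, most phosphates leave serine and threonine during fragmentation. The precursor mass includes them, but the fragments largely lack them. Variable modifications predict intact-phosphate fragments, which add little evidence. Their many positional forms probably also raise the score needed for 1% FDR, although that explanation is untested. Even a triply phosphorylated peptide can be identified from its backbone fragments and one summed offset.

She should repeat the search as follows.

1. Delete phosphate from the variable modifications.
2. Turn on labile mode with offsets of 0, 79.96633, 159.93266 and 239.89899, restricted to S, T and Y.
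3. Enable delta mass localization and enter a fragment remainder of −18.01056, the modification mass minus phosphoric acid.
4. Leave the diagnostic and peptide remainder ions empty.
5. Keep neutral loss removal on, since ordinary water loss imitates that remainder.
6. Report mass shifts as variable modifications, validate with Percolator and filter to 1% FDR.
7. Assign sites with PTMProphet in lability mode, because the search cannot place multiple phosphates. Omit the phosphoric acid neutral loss there, so water losses do not misdirect it.

She can expect roughly a third more matches than she has now, and about 15% more than the combined search would give. The combined search only catches up near NCE 25.

The chemistry should hold in plants, but these margins rest on limited human data, so she should check them against her original search. She should also count unique peptides and confidently localized sites, which may grow much less, and inspect some new matches for convincing backbone and remainder ions.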